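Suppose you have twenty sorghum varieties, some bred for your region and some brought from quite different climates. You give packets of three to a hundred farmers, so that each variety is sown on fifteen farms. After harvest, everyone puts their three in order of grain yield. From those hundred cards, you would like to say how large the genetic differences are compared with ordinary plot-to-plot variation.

Ask yourself what an unbeaten variety tells you. It is ahead, but by how much? Without a loss, there is no finite estimate, and with very few losses there is only a very uncertain one.

Now follow that through the analysis. We fit a Thurstonian model with residual variance one, calculate each score's quasi-variance, q, and estimate genetic variance by REML with random variety effects and weights 1/q. Who gets almost no weight? The habitual winners and losers, the very varieties that show how wide the spread is. So our genetic standard deviation tends to come out small, even with the order right.

Remember a ratio of two. When genetic standard deviation is under twice the residual, roughly thirty farms per variety generally do. Beyond that, you may need more than a hundred. We have fifteen.

Those figures come from simplified simulations, so check your own case. Plot q against the scores and look for soaring ends. Simulate your design with spreads larger than you estimated, rank, and refit. If you cannot recover them, keep every variety and either add farms or claim only the order.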